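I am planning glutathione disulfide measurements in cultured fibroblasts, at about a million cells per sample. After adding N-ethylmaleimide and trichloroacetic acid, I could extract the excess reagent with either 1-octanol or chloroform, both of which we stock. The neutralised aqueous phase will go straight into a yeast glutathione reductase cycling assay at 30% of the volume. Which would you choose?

Ask what each cleanup leaves in a liquid that will form so much of your reaction. A purification can do its intended job and still pass along substances that muffle detection. Routine desalting of immune peptides, for example, lets through detergents and polymers that probably weaken their mass spectrometry signals.

In your tubes, the thing passed along is the extracting solvent, which probably inhibits the reductase. Small amounts of disulfide could become indistinguishable from the blank, even with matched standards.

I would choose octanol. With blood assay conditions, it retains about 95% of the cycling rate, whereas dichloromethane retains about half, chloroform less and ethyl acetate very little. Extract samples and standards three times with five volumes, shaking for two minutes and spinning each time. Octanol floats, so keep the bottom layer, which needs no evaporation. Fibroblasts may behave differently, so spike one lysate and check that the increase in rate matches that of a processed standard.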